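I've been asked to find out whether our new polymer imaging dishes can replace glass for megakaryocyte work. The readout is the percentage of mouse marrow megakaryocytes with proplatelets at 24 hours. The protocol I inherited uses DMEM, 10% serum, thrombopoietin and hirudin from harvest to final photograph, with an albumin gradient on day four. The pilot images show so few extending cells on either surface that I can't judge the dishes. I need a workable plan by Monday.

I need more productive cells before I can compare materials, and the step to change is the return to growth medium. While maturing, these cells must keep going through endomitotic cycles. Proplatelets, however, appear almost entirely in G1. Taking serum away from mature cells seems to park them there, so more should extend during my imaging window.

Here is what I'll do.

1. I'll grow the marrow for four days in DMEM with 10% serum, 50 ng/mL thrombopoietin and 100 U/mL hirudin. Starving it sooner might cost me ploidy.
2. I'll run the albumin gradient, give the cells a gentle serum-free wash, and put them straight into warm DMEM without serum. This is the change that matters most.
3. I'll omit hirudin from those dishes. Marrow cells usually depend on it in serum, but starvation works without it. The value of thrombopoietin at this stage is unclear, so every dish in the comparison gets the same amount.
4. I'll seed glass and polymer equally and image every hour for 24 hours.
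5. I'll calculate 100 × proplatelet-bearing megakaryocytes / all megakaryocytes, verifying that the extensions have beads and stain for tubulin. I also need viability and raw counts, because a surface that loses round cells would look falsely good.

The approach rests on one lab's work, and others report mixed outcomes. I'll therefore run complete medium alongside on both surfaces, using three independent preparations. Those dishes will also let me judge shape, since starvation gives smaller and more numerous tips. Spare serum-free wells can test hirudin and thrombopoietin.

To see whether the cells are responding, I'll look for brighter cyclin D1 at three hours and more cells with clustered centrosomes, stained for pericentrin, at four. Ki67 may go up, so I won't read that as failure.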